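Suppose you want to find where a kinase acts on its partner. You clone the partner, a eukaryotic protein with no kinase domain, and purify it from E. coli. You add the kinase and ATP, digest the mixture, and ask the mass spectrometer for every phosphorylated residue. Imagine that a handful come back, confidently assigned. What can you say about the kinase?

A quick write-up would assign them all to the kinase, and some may predate the reaction. The plant protein AtUBP1b comes straight from E. coli bearing phosphate on serine, threonine and tyrosine. We presume bacterial kinases put it there, and with just this case to go on, we don't know how widespread it is.

So divide your preparation, leave the kinase out of one portion, and map both. Do that for every blot as well. This comparison matters more than anything else you add.

Also inspect the starting material. Blot about five micrograms for phosphoserine and phosphothreonine, with and without lambda phosphatase, using a known phosphoprotein to confirm that everything works. Signal that vanishes was phosphate. Signal that persists needs mass spectrometry or a Phos-tag gel to explain it.

Why not simply strip the protein and trust it? Because with AtUBP1b the stripping looks incomplete, although the blots give no percentage. Keep the control, then, and assign to your kinase only the sites that climb above it.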